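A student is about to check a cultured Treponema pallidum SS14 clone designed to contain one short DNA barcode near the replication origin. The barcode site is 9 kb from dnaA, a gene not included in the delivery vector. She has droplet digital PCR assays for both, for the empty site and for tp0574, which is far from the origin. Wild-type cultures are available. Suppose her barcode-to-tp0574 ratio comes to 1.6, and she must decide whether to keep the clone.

Does 1.6 demonstrate extra barcodes?

No. In SS14, a lone copy in this region reads about one-third to two-thirds high against tp0574.

What should she measure instead?

She should use nearby dnaA, which eliminates most of the overestimate. With equal DNA inputs, she calculates λ = −ln(negative droplets/total droplets) for each assay, then λ_barcode/λ_dnaA.

How does she decide?

Replicate wild-type cultures, harvested like the clone, give an empty-site/dnaA range representing one copy. She keeps the clone if it fits that range, lacks vector backbone and sequences correctly across the locus.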